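A worm geneticist would naturally assume that a transgene for stimulating neurons with light leaves them otherwise intact. Yet two copies of wzIs30 disturb the development of egg-laying neurons in some animals. The reason is unknown, but the damage could be misread as faulty signalling.

A cell biologist might equally assume that HepG2 liver cancer cells make the common enzyme NSD1. They contain almost none of its RNA, so an uneventful silencing experiment can prompt pointless work on reagent delivery. Both researchers would be troubleshooting downstream of an unexamined starting stock.

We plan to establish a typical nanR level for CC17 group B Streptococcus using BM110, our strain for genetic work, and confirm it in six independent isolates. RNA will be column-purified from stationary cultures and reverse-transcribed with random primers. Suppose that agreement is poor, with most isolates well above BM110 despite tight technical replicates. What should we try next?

A stock adopted for manipulation is being trusted on a different property. If it is deficient there, everything compared with it will look wrong. BM110 occupies the position of the transgenic worm, and repeating the isolates' extractions would resemble optimising delivery in HepG2. We might end by discarding the representative measurements.

About 90% of CC17 isolates carry SagCOH1II, a restriction-modification system that obstructs transformation and increases nanR transcription by methylating DNA just upstream. BM110 lacks it, which makes the strain both tractable and unusually low in nanR. Harvesting earlier won't help, because the effect occurs in exponential phase too.

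The next experiment is to type all seven strains for the system by PCR and challenge their DNA with an enzyme that its methylation blocks. Expect five or six isolates to be carriers with resistant DNA. Regroup the expression values accordingly, counting isolates as replicates. Any noncarrier should sit near BM110, and needs another explanation if it doesn't. Take the typical CC17 level from the carriers, and report noncarriers separately.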